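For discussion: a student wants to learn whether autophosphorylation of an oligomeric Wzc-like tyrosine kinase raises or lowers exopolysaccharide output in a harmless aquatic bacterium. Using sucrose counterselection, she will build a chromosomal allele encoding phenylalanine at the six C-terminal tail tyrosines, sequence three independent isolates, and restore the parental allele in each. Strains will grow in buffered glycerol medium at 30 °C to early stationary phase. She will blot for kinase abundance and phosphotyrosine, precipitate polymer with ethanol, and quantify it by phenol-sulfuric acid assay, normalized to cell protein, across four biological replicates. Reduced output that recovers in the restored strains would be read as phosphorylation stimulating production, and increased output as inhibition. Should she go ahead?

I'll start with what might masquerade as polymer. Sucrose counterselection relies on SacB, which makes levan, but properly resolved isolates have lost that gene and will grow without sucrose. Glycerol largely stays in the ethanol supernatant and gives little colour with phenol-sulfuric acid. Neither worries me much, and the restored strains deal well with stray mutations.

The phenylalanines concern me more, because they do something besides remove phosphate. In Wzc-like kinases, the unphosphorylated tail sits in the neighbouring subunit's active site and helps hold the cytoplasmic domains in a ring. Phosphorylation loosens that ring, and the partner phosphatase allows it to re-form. Which state would a phenylalanine tail resemble, then? It carries no phosphate, but it also lacks the hydroxyl that points into the neighbour's active site. If that hydroxyl helps anchor the tail, removing it could loosen the ring just as phosphorylation does. Should phosphorylation inhibit production, her mutant would make less polymer, recover on restoration and show no phosphotyrosine. She would conclude stimulation, exactly backwards.

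That is only a risk, but her controls cannot exclude it. I would have her leave the tail intact and change the catalytic Walker A lysine to alanine, keeping the protein present for export. She should also delete the phosphatase in both parent and dead kinase, expecting the double mutant to match the dead kinase. More polymer without kinase activity and less without phosphatase would indicate inhibition, and the reverse stimulation.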